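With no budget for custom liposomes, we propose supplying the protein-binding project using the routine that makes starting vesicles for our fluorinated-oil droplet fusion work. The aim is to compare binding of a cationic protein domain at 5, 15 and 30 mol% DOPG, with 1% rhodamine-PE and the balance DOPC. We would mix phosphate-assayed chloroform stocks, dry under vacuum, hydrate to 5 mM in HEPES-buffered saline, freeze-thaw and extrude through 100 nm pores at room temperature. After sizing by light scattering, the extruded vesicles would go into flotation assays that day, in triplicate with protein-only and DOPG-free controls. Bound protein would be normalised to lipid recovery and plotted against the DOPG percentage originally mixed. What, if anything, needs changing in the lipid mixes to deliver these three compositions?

Plotting against the percentage you mixed works as long as the right amounts go in and nothing then removes one lipid preferentially. Phosphate-assayed stocks take care of the amounts, so where could the ratio drift?

The fluorinated oil catches my eye, because an oil and surfactant interface could take up lipids unevenly. But you're only borrowing the preparation of the starting vesicles. These go straight from extrusion and sizing into flotation, so they never meet that interface.

Could the lipids separate during hydration or extrusion? DOPC and DOPG have identical chains and both melt at around minus 18 °C, so at room temperature they're fluid and mix well. HEPES-buffered saline has no divalent ions to cluster the DOPG. Some lipid will stay in the extruder, but it should be lost as mixed bilayer, changing the yield while preserving the ratio. Nor can much DOPG escape into solution, since its monomer solubility is orders of magnitude below the 250 µM in even your lowest mix. Same-day use leaves little time for degradation.

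Then there's the rhodamine-PE, which adds about one mol% of negative charge. That's the same in every mix, though, and the DOPG-free control captures any binding it causes. If the vesicles float with different efficiencies, normalising to lipid recovery handles that, and light scattering will show any size differences.

I can't find a step that should shift the compositions appreciably, so nothing needs changing. Mix DOPC, DOPG and rhodamine-PE at 94:5:1, 84:15:1 and 69:30:1, and go ahead as planned.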